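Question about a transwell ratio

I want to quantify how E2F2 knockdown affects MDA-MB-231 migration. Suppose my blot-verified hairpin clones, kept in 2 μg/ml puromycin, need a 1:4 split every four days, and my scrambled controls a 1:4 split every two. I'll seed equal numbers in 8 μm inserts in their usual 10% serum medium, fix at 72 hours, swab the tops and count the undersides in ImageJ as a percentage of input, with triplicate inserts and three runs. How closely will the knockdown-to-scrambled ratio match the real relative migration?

Imagine that you finish with a convincing blot, tight triplicates and a large migration defect that later proves wrong. The step your controls cannot see is what happens between seeding and fixing. The underside count includes both cells that crossed and their descendants, and the pool on top is growing too. Dividing by input corrects only for the starting number.

Your splitting schedule tells us how much this matters. A 1:4 split represents two doublings, so the scrambled cells double about every 24 hours and the knockdowns about every 48. Over 72 hours in 10% serum, the controls could expand eightfold and the knockdowns about 2.8-fold. With identical motility, you would therefore measure a ratio of roughly 0.35. An attachment lag or crowding would soften that difference, but even two days of effective growth gives about 0.5. This is as large as the migration effect you might hope to find.

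The long incubation also lets these very motile cells deplete the top or crowd the underside. If the controls plateau first, the knockdowns catch up and a real defect is understated. How much depends on your seeding density, so you cannot count on it to cancel the growth bias or simply divide the result by 0.35.

Your ratio will most likely understate relative migration by roughly two- to threefold, and could show a 50 to 65% apparent defect where none exists. I would shorten the assay to about 4 to 8 hours, with low serum above and 10% below, which limits the growth bias to roughly 5 to 10%. Normalize to total cells in parallel unswabbed inserts fixed at the same time. If you need longer, block division in both lines with a mitomycin C dose checked for viability, and confirm that cell numbers stay flat.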